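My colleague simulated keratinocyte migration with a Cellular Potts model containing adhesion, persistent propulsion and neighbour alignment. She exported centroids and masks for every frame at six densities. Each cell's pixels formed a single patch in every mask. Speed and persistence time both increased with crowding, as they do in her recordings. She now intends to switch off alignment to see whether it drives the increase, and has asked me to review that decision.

She should go ahead. A speed gain in crowded Potts simulations can be spurious when propulsion breaks cells into pieces that pass through their neighbours. That would call for a rerun with connectivity enforced before any interpretation. Her masks, however, show one patch per cell throughout the density series, so this cause is absent and the rerun is unnecessary. Alignment can make intact cells faster, and removing it is the right test. She should hold the other parameters fixed, repeat the six densities, and compare the speed and persistence curves.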